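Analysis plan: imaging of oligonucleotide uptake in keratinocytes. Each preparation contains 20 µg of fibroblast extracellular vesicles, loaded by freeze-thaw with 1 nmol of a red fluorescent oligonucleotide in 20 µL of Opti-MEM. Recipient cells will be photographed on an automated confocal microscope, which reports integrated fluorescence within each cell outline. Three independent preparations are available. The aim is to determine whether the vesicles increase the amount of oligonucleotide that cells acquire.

Treatment. Each loading mixture will be applied whole, with no intervening spin. At this scale, a single ultracentrifugation can remove almost all vesicle-associated signal, probably through poor pelleting, and the images would then wrongly suggest an inactive carrier.

Comparator. Paired wells will receive 1 nmol of oligonucleotide in the same buffer without vesicles. Both arms will contain 250 µL of medium with vesicle-depleted serum, giving 4 µM. We match total input because most of the cargo probably remains free. Untreated and lipofected wells will provide negative and positive controls.

Outcome. After 4 hours, cells will be washed and imaged at fixed settings. For each preparation, we will calculate mean fluorescence per cell with vesicles minus mean fluorescence per cell with oligonucleotide alone. We will also report the percentage of positive cells. A positive difference will not be taken as proof of encapsulation or cytosolic delivery.

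Amendments. Evidence for the loss is limited, so cleanup may be introduced if latex bead capture of samples taken before and after it supports good recovery.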